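Whatever a sample absorbs or emits at the measuring wavelength is liable to be called target. My reading today concerned dipicolinic acid, estimated from the ultraviolet absorbance of liquid from boiled bacterial spores. Mutants nearly lacking it can still read high because something unidentified absorbs too. Replicates agree, and a buffer blank reveals nothing.

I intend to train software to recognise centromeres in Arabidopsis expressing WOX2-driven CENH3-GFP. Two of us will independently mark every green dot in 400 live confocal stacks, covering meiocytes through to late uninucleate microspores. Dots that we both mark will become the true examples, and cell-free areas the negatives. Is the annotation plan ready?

Our agreement would resemble those replicates, and the cell-free areas that blank. Neither tests for signal native to the cells. My equivalent of the unknown absorber is the green autofluorescent dot that meiocytes, tetrads and young microspores can carry until the mid-uninucleate stage. WOX2 labels nothing that early, so I could be teaching the software to accept false centromeres.

The dot is not reported consistently across labs, so I will check a nontransgenic bud series with unchanged settings, and use any dots there as negatives. True examples will come only from late uninucleate spores, where the reporter has appeared and the single nucleus remains decondensed. I will exclude cells with doublets, and restrict the finished counter to that same stage.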